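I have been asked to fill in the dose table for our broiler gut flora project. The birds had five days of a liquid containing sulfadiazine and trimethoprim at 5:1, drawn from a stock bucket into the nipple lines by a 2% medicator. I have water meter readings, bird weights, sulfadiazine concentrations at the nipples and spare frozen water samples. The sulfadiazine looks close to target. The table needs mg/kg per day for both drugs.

These samples come from water that passed through a fiftyfold concentrate, a pump and pipework. Poorly soluble trimethoprim can be left behind while the sulfonamide arrives, even from fresh, uniform-looking stock. Dividing sulfadiazine by five could therefore overstate it tenfold or more. The evidence is too narrow to predict our loss, so I will have the spare nipple samples assayed for trimethoprim. For each drug, I will sum its own concentration (mg/L) times intake (L/kg) over each day. Until then, trimethoprim is "not determined", with its nominal dose footnoted as possibly far too high.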